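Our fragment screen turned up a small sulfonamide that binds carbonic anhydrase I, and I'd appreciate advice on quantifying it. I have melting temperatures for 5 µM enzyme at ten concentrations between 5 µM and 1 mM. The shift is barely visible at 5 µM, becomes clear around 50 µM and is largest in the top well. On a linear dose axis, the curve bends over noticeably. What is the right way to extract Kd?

Fit all ten concentrations with the standard equilibrium ligand-depletion model. Fix the ligand-free Tm, protein concentration, unfolding parameters and binding enthalpy, and let Kd vary.

High doses need excluding when a reversible picomolar binder produces its entire shift by one equivalent and then goes flat, possibly through slow dissociation. In that case, you would anchor at the stoichiometric point. Your fragment barely moves Tm at one equivalent, so it is far from that regime. The bend is expected because Tm grows roughly with the logarithm of dose, and your upper wells carry most of the information.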